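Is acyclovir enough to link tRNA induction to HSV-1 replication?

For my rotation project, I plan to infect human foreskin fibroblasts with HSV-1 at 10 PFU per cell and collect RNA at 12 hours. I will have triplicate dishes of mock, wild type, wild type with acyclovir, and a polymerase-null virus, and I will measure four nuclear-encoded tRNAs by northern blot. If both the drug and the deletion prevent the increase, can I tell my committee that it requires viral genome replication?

No. Under those conditions both treatments abolish tRNA induction, yet replication is dispensable. HSV-1 lacking the transcriptional regulator ICP4 also fails to replicate, and it induces nuclear-encoded tRNA about as well as wild type.

Your two blocks share a side effect. They leave few templates and inactive late promoters, so viral RNA falls, by around 20-fold for the polymerase-null virus. An ICP4 mutant keeps a few times more than the null does. The leading explanation for the lost response is this overall shortage of expression, with a need for any of several redundant viral products as the less favoured alternative.

Here is how to set it up.

1. Add an ICP4 mutant at the same dose. Include a later harvest for all groups to catch a delayed response.
2. Measure viral genomes by qPCR in every group, confirming that they do not rise above input under any block.
3. Score precursor and mature bands separately, since precursors rise much more.
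4. Measure total viral RNA in every group, including the acyclovir dishes. Add ERCC spike-ins to 500 ng of total RNA, deplete ribosomal RNA and sequence. Divide viral mapped reads by spike-in reads and multiply by one million.
5. Look for induction under any verified block. One is sufficient to rule out a strict requirement, although replication could still contribute in normal infection.

Should every block eliminate your signal, the question stays open. The ICP4 mutant is deficient in early and late proteins and makes severalfold less viral RNA than wild type. You would then vary the input dose to see whether reaching the viral RNA level of an inducing infection brings the signal back.

Add the ICP4 dishes, and describe any loss with your original two blocks to the committee as sensitivity to polymerase blockade.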